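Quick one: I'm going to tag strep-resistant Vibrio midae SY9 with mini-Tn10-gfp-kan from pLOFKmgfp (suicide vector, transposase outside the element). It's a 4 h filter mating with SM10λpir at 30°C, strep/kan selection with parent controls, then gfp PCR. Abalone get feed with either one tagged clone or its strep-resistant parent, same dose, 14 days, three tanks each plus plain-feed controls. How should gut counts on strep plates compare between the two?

Both strains carry the same streptomycin resistance, so the plates should recover them equally well. The comparison then depends on whether tagging changes survival in the feed or gut.

The main possibility is that the single chosen clone has an insertion in a gene needed for gut persistence, or pays a cost for expressing GFP. Most insertions in a genome of several thousand genes have little effect, and the burden of one chromosomal gfp copy is usually small. Repeated feeding also replenishes the population, so a slight disadvantage has little chance to compound. A severalfold shortfall would require a substantial defect, which is possible but unlikely. Comparing growth and viable counts in the prepared feed would reveal the more obvious defects.

Instability is a smaller concern. The vector cannot replicate without pir, and the transposase is lost with the backbone, leaving a stable insertion. A gfp PCR would not exclude occasional whole-plasmid integration, but even loss of the tag would leave streptomycin counts unchanged.

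Naturally resistant gut bacteria could mask a difference if their numbers approached those of SY9. The plain-feed tanks measure that background directly, and it should be a minor share under continued dosing.

Gut counts should therefore be about the same for the tagged clone and its parent, within ordinary tank-to-tank variation, with both well above the plain-feed controls. Most colonies from the tagged group should also be kanamycin-resistant and gfp-positive. That result would support using the clone as a tracer for SY9 during feeding.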